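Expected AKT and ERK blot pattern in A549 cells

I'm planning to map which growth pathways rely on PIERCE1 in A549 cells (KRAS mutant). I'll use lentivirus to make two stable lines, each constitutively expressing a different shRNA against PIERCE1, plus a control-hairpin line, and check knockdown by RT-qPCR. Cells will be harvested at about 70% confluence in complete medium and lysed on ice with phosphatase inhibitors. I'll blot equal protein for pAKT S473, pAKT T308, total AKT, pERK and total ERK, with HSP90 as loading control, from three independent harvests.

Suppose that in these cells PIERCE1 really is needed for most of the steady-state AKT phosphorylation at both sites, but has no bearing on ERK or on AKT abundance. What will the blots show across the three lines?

A phospho-AKT band reports how much AKT carries that phosphate at lysis, so anything that shifts upstream kinase or phosphatase activity could imitate or hide a PIERCE1 effect. Matched confluence, complete medium and cold lysis with inhibitors deal with the main handling causes. A549 cells have detectable basal AKT phosphorylation in serum, leaving room for a fall, although T308 is usually the fainter band.

One alternative source is a hairpin silencing an unintended gene, or transduction and selection altering the cells. The control line shares the viral and selection history, and two different sequences would have to hit AKT signalling independently while sparing ERK to counterfeit the whole pattern. That is unlikely. If PIERCE1 had no role, all three lines should look alike, or one hairpin would stand apart despite similar knockdown.

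The signal could also be hidden if prolonged culture favoured cells with weak knockdown or compensating signalling. Erasing the loss of most AKT phosphorylation would take substantial escape or rewiring, and nothing here points to either. Some softening is more plausible, and early passages with RT-qPCR at harvest will limit it and reveal lost knockdown.

Given effective knockdown, both PIERCE1 lines should show clearly weaker pAKT S473 and T308 bands than the control line, with total AKT, pERK, total ERK and HSP90 essentially unchanged. Both pAKT-to-total-AKT ratios should fall across the three harvests, probably further with the more effective hairpin, leaving some residual signal.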